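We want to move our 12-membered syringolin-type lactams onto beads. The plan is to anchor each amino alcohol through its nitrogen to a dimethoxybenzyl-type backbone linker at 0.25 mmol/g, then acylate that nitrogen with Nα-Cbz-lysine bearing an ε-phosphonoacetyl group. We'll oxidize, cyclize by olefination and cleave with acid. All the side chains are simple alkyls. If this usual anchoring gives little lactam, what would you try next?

Think of your attachment point as a substituent, and a very large one, next door to a reacting group. Anything that size can deny a nucleophile access, even while it bends the chain in a helpful direction.

Your linker occupies the nitrogen on the aldehyde's α-carbon. In solution, a 2,4-dimethoxybenzyl (Dmb) group in that spot can suppress ring formation completely, probably for steric reasons. I can only suspect that a linker does likewise. If it does, longer reactions and different beads may get you nowhere, and you might wrongly decide that this closure is impossible on resin.

I would shift the anchor to the lysine ε-nitrogen, which is also the right home for Dmb in solution. Attach that amine by reductive amination first, phosphonoacetylate it second, and add the amino alcohol afterwards. Compare both anchorings on a small scale, using the same resin and loading, and examine the cleaved material by mass spectrometry. The ε-linked chain does cyclize, although dimer competes, and even at low loading you should allow for about one part dimer to two of product. If that loses too much, work in solution with ε-Dmb, made from Nα-Cbz-lysine, 1.3 equivalents of 2,4-dimethoxybenzaldehyde and NaBH₃CN.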